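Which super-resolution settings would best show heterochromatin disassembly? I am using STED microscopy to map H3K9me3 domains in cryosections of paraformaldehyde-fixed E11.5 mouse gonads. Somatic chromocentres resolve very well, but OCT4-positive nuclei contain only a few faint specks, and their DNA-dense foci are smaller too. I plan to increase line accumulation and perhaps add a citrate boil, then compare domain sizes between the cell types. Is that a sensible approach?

Start with the specimen, because STED depends on the same antibody labelling as any other fluorescence image. Routinely fixed germ cells at this age can appear stripped of H3K9me3 that they still carry. Somatic chromocentres remain bright throughout, so their quality proves little, and longer acquisition cannot recover missing label.

The most useful change is additional fixation. Thaw new sections, wash in PBS and **post-fix on the slide for 30 minutes at 37 °C**. Reusing the 4% paraformaldehyde recipe is reasonable. Rinse, block and stain as before. Leave out the boil, since cryosections stain without it and its effect here is untested.

Process a neighbouring section with just ten minutes at room temperature, which is too little, and image both identically. The supporting section evidence is qualitative and the mechanism is unproven, so this check is worthwhile.

Then confirm any intensity difference in drying-down nuclear spreads from fresh gonads before interpreting it as disassembly. Germ cell pericentromeres also cluster less, so smaller DNA foci alone do not demonstrate loss. Expect the mark to persist with some reduction.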